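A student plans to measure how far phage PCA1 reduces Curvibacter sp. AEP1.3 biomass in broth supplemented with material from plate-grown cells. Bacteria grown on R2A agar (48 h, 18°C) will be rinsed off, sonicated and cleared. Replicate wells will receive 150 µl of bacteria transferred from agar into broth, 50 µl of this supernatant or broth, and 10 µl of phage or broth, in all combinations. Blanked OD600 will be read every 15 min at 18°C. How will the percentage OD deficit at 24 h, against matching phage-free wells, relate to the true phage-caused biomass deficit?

OD600 measures light scattering, which is roughly proportional to intact cell biomass in dilute cultures. Lysed cells scatter much less, and free phage contribute almost nothing. The sonicate might itself inhibit the bacteria, but the matching phage-free wells receive the same amount, so that effect is already in the baseline and cannot pass for lysis. Comparing phage-free wells with and without supernatant will reveal it separately.

The percentage deficit, 100 × (1 − OD with phage / OD without phage), should therefore approximate the true phage-caused biomass deficit at 24 h. A 40% lower OD means roughly 40% less biomass, counting both cells lysed and the growth they would have contributed.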